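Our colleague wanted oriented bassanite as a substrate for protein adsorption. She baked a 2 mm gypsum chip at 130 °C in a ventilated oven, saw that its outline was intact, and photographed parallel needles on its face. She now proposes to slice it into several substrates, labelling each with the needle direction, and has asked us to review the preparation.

The inner slices will probably be randomly oriented. Even a chip this small apparently traps water, which dissolves gypsum and redeposits bassanite in all directions beneath an aligned surface. Neither the outline nor the needles reveal this, and ventilation cannot prevent it. She should check the chip with Mo-Kα pole figures before cutting. For oriented material, she should grind fresh gypsum to micrometre size first, then bake it uncovered for an hour at 130 °C. Brief electron diffraction should show single-crystal spots within each grain, although she will have to work with particles.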